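A complex held together by opposite charges can need almost salt-free buffer to survive gel filtration. Purified adenovirus C5 hexon, a capsid protein with acidic loops, and basic human lactoferrin stay together at 5 mM NaCl but largely separate at 10 mM. A run in ordinary or moderately reduced salt would therefore miss their binding. This is known for one pair, and whether other pairs, resins or pH values behave alike isn't established. Whenever you suspect charge-driven binding, test nearly salt-free conditions before ruling it out.

This pair binds largely through charge attraction, which salt weakens. The resin may sharpen the drop by stripping lactoferrin away, but the complex is salt-sensitive without a column too. Lactoferrin reportedly still helps whole virus enter cells in culture medium, which is much saltier. Multiple contacts on the capsid or help from cell receptors might explain that mismatch.

Run your mixture at both 5 mM NaCl and your usual salt, with each protein alone as a control. A workable low-salt recipe is to dialyze both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2, mix with the smaller partner in twofold molar excess, and leave for five minutes on ice. Check for precipitation, then run on Superose 6 Increase in the same buffer. Count every source of ions: a 150 mM NaCl stock making up 3% of the mixture nearly doubles its NaCl, and at this pH, 20 mM phosphate adds over 40 mM ionic strength, against about 7 mM for this HEPES.

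Judge binding by co-elution, checking fractions on SDS-PAGE, and never by a missing peak. At low salt, free lactoferrin sticks to the resin and gives no peak even when the complex has fallen apart. Accept that loss, look for the unbound partner in a high-salt wash, and re-equilibrate afterward.

Confirm binding without resin, keeping the salt low. In native mass spectrometry, this pair is mostly complex at 5.85 mM ammonium acetate, with mixed occupancies, but gives little complex at 20 mM. Such confirmation rules out a pure column artifact. It doesn't establish specificity or physiological relevance, since low salt can also permit nonspecific attraction.

The method is unsuitable for proteins that aggregate without salt. Otherwise, let the comparison decide. If the partners co-elute in both buffers, keep your usual salt. If they co-elute in neither, test binding in solution before concluding that there is none. If they co-elute only at 5 mM, raise NaCl in small steps to find their limit, work below it, and confirm without resin.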